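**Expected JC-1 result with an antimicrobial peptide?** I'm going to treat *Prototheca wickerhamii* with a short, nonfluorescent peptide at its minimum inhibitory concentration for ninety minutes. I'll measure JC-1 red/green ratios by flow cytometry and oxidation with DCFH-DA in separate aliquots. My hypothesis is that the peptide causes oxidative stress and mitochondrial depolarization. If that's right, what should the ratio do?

**Best answer:** People will warn you that DCFH-DA overlaps JC-1's green channel, but separate aliquots take care of that. Look instead at the assumption that a familiar stain keeps its meaning in an unusual cell. Fluorescence lies several steps away from physiology, and a change in any step can break the expected relationship. Measuring a different kind of damage alongside it doesn't restore that relationship.

You'd be looking for more oxidation and a lower ratio. Given a higher one, you might discard a correct hypothesis and announce oxidative stress with hyperpolarization.

The ratio could go either way. In *P. wickerhamii* it can rise with CCCP, the very compound used to demonstrate depolarization, although evidence is limited and the cause hasn't been identified.

So include CCCP at several concentrations in the same staining run as vehicle and peptide, and examine its background-corrected ratio first. If it isn't clearly below vehicle, a peptide-induced rise means possible mitochondrial perturbation and no more. Add a propidium iodide aliquot at the same dose and time, since permeabilization could itself alter staining. Oxidation would make mitochondrial involvement more plausible, but to claim a direction you need another potential probe that passes its own CCCP control.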